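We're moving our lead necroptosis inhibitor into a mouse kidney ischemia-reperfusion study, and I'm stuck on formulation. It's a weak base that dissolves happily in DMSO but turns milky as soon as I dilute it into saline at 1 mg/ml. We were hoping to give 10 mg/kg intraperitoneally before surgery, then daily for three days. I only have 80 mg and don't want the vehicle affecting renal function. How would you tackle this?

I'd try making a salt in situ first, since the free base is probably precipitating and a mildly acidic aqueous vehicle should spare the kidneys. At 10 ml/kg, a 25 g mouse needs just 1 mg for all four doses, so you can afford 10 mg for screening in this order:

1. Add 1 to 1.1 equivalents of dilute methanesulfonic acid or HCl to 1 mg of powder, sonicate and bring to 1 ml with 5% dextrose, keeping the final pH around 4 or above. Saline can reduce salt solubility.

2. If that fails, dissolve in DMSO, mix in Kolliphor HS 15, then slowly add the acidified dextrose, finishing at 5% DMSO and 5 to 10% surfactant. Keep DMSO low because it can alter ischemic injury.

3. Fall back on oral gavage of a fine suspension in 0.5% methylcellulose with 0.1% Tween 80.

I'd avoid cyclodextrins and high PEG 400 concentrations, which can cause tubular vacuolation.

Check that your solution stays clear for 24 hours, then dilute it tenfold into pH 7.4 buffer at 37 °C. Heavy clouding warns of precipitation in the peritoneum.

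Pilot the full schedule in three mice each for drug and vehicle, checking plasma exposure, creatinine and BUN. In the study, dose 30 to 60 minutes before clamping and give sham and injured controls identical vehicle volumes, because hydration affects injury.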